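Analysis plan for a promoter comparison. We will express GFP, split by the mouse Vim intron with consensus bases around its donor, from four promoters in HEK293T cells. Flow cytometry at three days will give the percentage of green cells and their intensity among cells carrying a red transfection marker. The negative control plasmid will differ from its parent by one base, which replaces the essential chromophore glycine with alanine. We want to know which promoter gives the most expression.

A one-base control would be unsuitable if the change lay in the first two intron bases. With this intron and consensus flanks, such plasmids still fluoresce, and both donor bases need changing. Our substitution instead prevents chromophore formation, so the protein is dark with or without an intron, however well the transcript splices.

We will therefore use the control as designed. We will gate on live, single, red cells, set the green threshold on the chromophore mutant, and compare promoters by percent positive and median green intensity.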